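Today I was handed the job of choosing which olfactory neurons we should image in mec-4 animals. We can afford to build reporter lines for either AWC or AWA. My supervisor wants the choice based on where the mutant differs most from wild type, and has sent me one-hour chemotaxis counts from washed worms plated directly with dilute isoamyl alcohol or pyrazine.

I can't choose from these counts. Washed mec-4 worms spend about 15 minutes clumped while the odor dissipates, which could hide an enhancement or exaggerate a defect. Subtracting animals at the origin leaves that delay uncorrected.

I'll repeat the assays, letting both strains disperse for 15 minutes before adding odorant and solvent, with azide following 5 minutes afterward. At 2.5 hours I'll score trapped animals alone, as (odor − control) / (odor + control). The bias hasn't been measured, so I'll see whether the ranking changes before picking neurons.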